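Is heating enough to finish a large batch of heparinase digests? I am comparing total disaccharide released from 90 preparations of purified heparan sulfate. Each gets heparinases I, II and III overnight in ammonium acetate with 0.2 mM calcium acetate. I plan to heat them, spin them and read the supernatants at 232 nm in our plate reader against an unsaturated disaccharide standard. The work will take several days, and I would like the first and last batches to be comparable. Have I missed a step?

Your readout is absorbance in a plate, so these digests never pass through a column. That settles the one concern the calcium buffer might raise. When similar digests are injected repeatedly onto BEH Amide for LC-MS/MS, separation reportedly deteriorates and isomers begin to overlap. There, on limited evidence, EDTA is added to 2.5 mM after digestion to preserve the column, even though heat already stops the enzymes. You have no stationary phase to protect and no isomers to resolve, so carry on with your plan.

1. Set up equal masses of each preparation in equal volumes. Include a blank with enzymes but no substrate, a buffer blank, and an undigested control for each preparation.
2. Incubate overnight. For a few representative samples, confirm that more enzyme and time give no further rise in absorbance.
3. Cap the tubes tightly and heat everything, controls included, to 95 °C for 10 minutes.
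4. Let them cool and centrifuge until clear, since suspended protein scatters ultraviolet light.
5. Make a dilution series of your standard in the same buffer.
6. Load equal volumes into a quartz plate or one rated for 232 nm, avoiding bubbles. Ordinary polystyrene absorbs too strongly there.
7. Read the plate and calculate the corrected absorbance as (digest − undigested control) − (enzyme blank − buffer blank).
8. Convert that to concentration using the buffer-corrected standard curve. Dilute and reread anything above the linear range, then multiply by dilution factor and digest volume and divide by starting mass.

Digest an aliquot of one reference preparation with each batch so that you can see any change between days. Report the results as unsaturated disaccharide equivalents, because the signal counts the double bonds made by the enzymes, including those on any longer fragments. Clear supernatants need no filtration for this measurement.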